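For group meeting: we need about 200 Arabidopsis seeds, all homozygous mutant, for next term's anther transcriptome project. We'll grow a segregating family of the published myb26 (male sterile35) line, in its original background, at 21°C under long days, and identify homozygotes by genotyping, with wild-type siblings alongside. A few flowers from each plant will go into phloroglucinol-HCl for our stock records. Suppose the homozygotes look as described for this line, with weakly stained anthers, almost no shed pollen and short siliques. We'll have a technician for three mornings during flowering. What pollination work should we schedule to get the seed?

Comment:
Short siliques and almost no shed pollen would make it natural for us to treat these plants as females and bring in pollen from their siblings. But wild-type pollen would give only heterozygotes, and heterozygous donors would give half homozygotes, which we couldn't pick out as seed. To get a wholly mutant packet, we need mutant pollen, so what matters is why this line is sterile.

MYB26 is needed for the lignified thickening of the endothecium, the anther wall layer that helps pull the anther open as it dries. Weak phloroglucinol staining reports that missing lignin and says nothing about whether the grains are alive. In this mutant the pollen develops and is functional, but stays shut inside. The female side works too, so the short siliques simply reflect a lack of pollination, and opening the anthers ourselves should restore seed set.

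Does the background change anything? The original ms35 line is in Landsberg erecta, whose compact inflorescences and blunt siliques could confuse a comparison with Columbia, but we have siblings and genotypes to go by. Those fertile siblings are a small risk in themselves, since their pollen could brush onto otherwise unpollinated mutant stigmas. We should therefore move the homozygotes to a separate tray before flowering.

Then there is the labour. A good hand pollination can give a few dozen seeds, and even if dissected pollen gives us only ten to fifteen per silique, twenty successful flowers would meet the target. We don't need to emasculate, and the few flowers taken for staining won't limit supply. Three mornings leaves room for learning the technique and for failures.

So let's book the technician to self about fifteen to twenty freshly opened homozygous flowers each morning, tearing mature anthers with fine forceps or a needle, dabbing the pollen onto the stigmas and marking those flowers for harvest. We can be quite confident of collecting over 200 homozygous seeds that way.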